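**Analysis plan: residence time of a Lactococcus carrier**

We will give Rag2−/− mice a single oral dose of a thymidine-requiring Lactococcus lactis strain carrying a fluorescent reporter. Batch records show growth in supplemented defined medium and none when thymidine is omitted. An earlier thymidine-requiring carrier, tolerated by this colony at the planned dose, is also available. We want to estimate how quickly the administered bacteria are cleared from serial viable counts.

**Rationale.** Counts measure clearance alone only if the bacteria do not divide. The batch test argues against revertants, but food, microbes and shed host cells may supply enough thymidine for a true auxotroph to grow. The earlier carrier's record is informative only once we know how the two strains' requirements compare.

**Primary comparison.** We will wash both strains twice and inoculate duplicate cultures at equal, low density. Cultures will receive no thymidine or twofold steps from 0.25 to 512 µM. We will take viable counts at inoculation and at a fixed time before supplemented controls saturate, in three independent experiments. Turbidity will not be used, because starved cells can gain mass without dividing.

For each strain, we will plot mean counts against concentration and report the onset of growth and the plateau, extending the range if either is missed. Onset must exceed both the zero control and the starting count, since thymidine starvation itself kills cells.

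**Decision rule.** If onset falls at low micromolar levels or below, or far beneath that of the earlier carrier, we will assume replication in mice. We will then use a more stringent strain or report the outcome as net persistence.

**Host check.** We will pilot the actual dose in Rag2−/− and wild-type mice for at least four weeks, with humane endpoints. Fecal and gut counts will extend through at least day 12, because early samples can miss expansion. Net doublings will be calculated as log2(recovered/inoculated). A negative value will not exclude division, since cells also die and are shed. Weight and serum cytokines will be followed regardless of burden.

**Recovered isolates.** These will be recultured with and without thymidine. Growth without it indicates genetic escape, while expansion with continued dependence suggests nutrient rescue.

**Limits.** There is no validated safe threshold. The approach rests on limited Toxoplasma evidence, so our conclusions will cover only the strain, dose and host tested.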